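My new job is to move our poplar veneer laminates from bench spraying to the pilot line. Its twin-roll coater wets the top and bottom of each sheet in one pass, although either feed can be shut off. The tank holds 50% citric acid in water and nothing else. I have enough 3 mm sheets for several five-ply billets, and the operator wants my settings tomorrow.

Running both feeds would put coating against coating at every joint, which invites severe delamination with this binder. I need acid meeting bare wood, whatever machine applies it. I will keep the lower roll clean and dry, and weigh offcuts to set the upper one to 134 g/m² of solution. Four sheets go through, while the top ply bypasses the coater. Once dried, they stay coated side up for staged pressing at 180 °C, peaking at 3 MPa. These are starting settings, so I will check the first billet's edges and dry shear.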